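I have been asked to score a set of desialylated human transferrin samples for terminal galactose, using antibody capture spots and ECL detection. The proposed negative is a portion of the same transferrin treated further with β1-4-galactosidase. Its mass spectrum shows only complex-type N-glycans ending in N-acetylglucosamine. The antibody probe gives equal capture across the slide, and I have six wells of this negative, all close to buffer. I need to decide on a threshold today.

I should use this control as proposed, with the cutoff at its mean plus three standard deviations. I would hesitate over a high-mannose yeast glycoprotein, which can bind ECL, GSL-1 and EEL, sometimes beating galactosylated forms on the first two and so hiding real positives. Reports of that are mixed, and comparing a control with buffer is the way to check. Mine is digested test protein with only complex glycans, and it already passes that check. I will score the samples normally, counting galactosidase-sensitive signals above the cutoff as positive.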